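Substances that arrive at a detector together are usually reported as one. Capillary electrophoresis designed for mRNA carries free plasmid along with the lipid particles meant to enclose it, so packaging can appear complete. Suppressing electrically driven flow and reversing the voltage reveals the free DNA.

Similarly, whey proteins can seem to survive enzymatic cross-linking of milk because their chromatographic peaks hold steady, probably topped up by reaction products. A gel, separating on another principle, can reveal the loss. Each case needs a measurement on which the components differ.

**Exercise**

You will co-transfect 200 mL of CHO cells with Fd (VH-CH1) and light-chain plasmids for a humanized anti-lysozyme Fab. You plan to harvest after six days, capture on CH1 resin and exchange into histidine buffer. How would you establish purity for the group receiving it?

**Solution**

Two similarly sized parts can form several similarly sized pairs, which sizing would lump together. Like the free plasmid, Fd–Fd would sit within the product peak and exaggerate purity.

Some humanized heavy chains do bypass the chaperone BiP and exit as stable, disulfide-linked homodimers during co-transfection. Unlike the milk case, a routine gel won't help, nor will light scattering or melting temperature. Choose non-reduced intact LC-MS and seek all three calculated pair masses. If you find only Fab and Fd dimer, resolve the reduced chains, obtain the calibrated molar Fd:light ratio R, and report a dimer fraction of (R−1)/(R+1).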